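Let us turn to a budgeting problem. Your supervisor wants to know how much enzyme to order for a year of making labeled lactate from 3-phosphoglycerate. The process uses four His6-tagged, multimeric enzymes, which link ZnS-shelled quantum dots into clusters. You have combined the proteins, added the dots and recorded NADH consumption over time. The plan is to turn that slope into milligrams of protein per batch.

That slope could inflate your budget, because premixing tends to sacrifice flux. Binding is fast and tight, so the sequence of additions probably decides who sits beside whom. Start with dots, then add mutase, enolase, pyruvate kinase and lactate dehydrogenase, 10 minutes apart. Follow the pathway, since going backward does worse than premixing. For a possible further gain, supply a quarter of the dots before each enzyme. Laboratories disagree about the benefit, so test both preparations against your premix at equal enzyme concentrations, and calculate the purchase from the fastest.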